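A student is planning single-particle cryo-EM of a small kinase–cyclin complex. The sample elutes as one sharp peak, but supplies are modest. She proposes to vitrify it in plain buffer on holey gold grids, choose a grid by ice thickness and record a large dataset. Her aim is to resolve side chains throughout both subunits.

Question 1. Why might her plan fail, even if she later tilts the stage?

Such complexes can show extreme preferred orientation, which chromatography cannot foresee and which blurs the map in one direction. Tilting a lone view by θ samples only sin θ of Fourier space, half at 30°, while increasing effective ice thickness.

Question 2. A close relative proves to have this bias. What should she freeze first?

She should freeze 0.4 mg/mL complex mixed on ice with 200 µM of the short, lysine-rich additive peptide resembling the cyclin B1 amino terminus. This avoids the higher protein concentration that detergent often requires. She also needs peptide-free grids, because the supporting evidence is sparse and her complex may not need help.

Question 3. What would justify starting the large dataset?

She needs broad angular coverage and unstreaked density in 3D. To find out, she should classify and refine particles from at least 500 movies per condition, comparing orientation plots and directional resolution between treated and untreated samples.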